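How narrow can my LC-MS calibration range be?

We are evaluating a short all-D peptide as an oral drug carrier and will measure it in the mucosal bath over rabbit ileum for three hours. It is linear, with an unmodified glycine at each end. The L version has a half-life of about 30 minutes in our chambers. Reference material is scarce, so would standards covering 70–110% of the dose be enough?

Your late samples could fall far below that range. Glycine is achiral, so the end residues are identical in both versions, and brush-border peptidases can remove them even beside D-residues.

Provisionally give the D version twice the L half-life, or 60 minutes. The fraction left is 2^(−t/half-life), which comes to about 12% at 180 minutes. Repeating the calculation with 30 and 120 minutes gives a planning range of roughly 2–35%. Run standards from 1% to above the dose, and make sure the lowest is measurable after quench dilution.

Also monitor products shortened at either end and at both. The L version's main fragment may become a minor one, so following it alone could hide the breakdown.

The doubling rests on little evidence, and results differ between labs. Check it by sampling at 0, 20, 40, 80 and 120 minutes. If ln(concentration) against time is straight, the half-life is −0.693/slope. Look for fragments rising too, since uptake and adsorption also remove parent.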